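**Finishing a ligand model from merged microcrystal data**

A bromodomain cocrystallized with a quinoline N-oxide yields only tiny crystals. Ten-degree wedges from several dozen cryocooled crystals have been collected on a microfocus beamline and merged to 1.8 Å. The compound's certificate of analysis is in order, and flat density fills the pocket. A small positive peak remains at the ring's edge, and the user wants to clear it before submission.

A quick fix with a water molecule could leave the wrong isomer in the archive. Merged wedges still describe irradiated material, in which the N-oxide oxygen may have moved to carbon, probably forming the 2-quinolone. The certificate cannot exclude this.

**Check:** Delete the ligand and pocket waters and compute a simulated-annealing omit map. Exclude a ring flip, then locate the oxygen. In the N-oxide refinement, negative density on oxygen plus positive density 1.2–1.4 Å from an adjacent carbon points to migration. Negative density alone points to loss.

**Fix:** Give each candidate its own restraints and the same refinement. Judge by residual peaks, oxygen B-factors and hydrogen bonding. Submit the supported species, record the compound added, and keep migrated-oxygen contacts out of potency arguments. If neither wins, submit the N-oxide with a caveat.

**Cause:** Radiation is suspected on limited evidence. Merge the first frames of all wedges separately from the last frames, if completeness permits. A growing peak implicates dose, while a steady peak leaves the cause open.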